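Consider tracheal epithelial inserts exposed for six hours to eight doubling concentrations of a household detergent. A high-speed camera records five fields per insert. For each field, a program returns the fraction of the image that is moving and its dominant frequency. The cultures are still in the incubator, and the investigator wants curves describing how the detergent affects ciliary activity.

Active area counts pixels whose brightness fluctuates, and frequency times those same fluctuations. Other motion, possibly loose debris, can therefore generate both over dead tissue. It follows that area cannot validate frequency, and survival needs separate evidence.

Run resazurin on the filmed inserts and compute 100 × (sample − blank)/(vehicle − blank), matching donor and run. Where low viability coincides with high lactate dehydrogenase release, barrier collapse or cell loss in sections, label the insert cytotoxic and remove it from both curves. No cutoff is established, so start at 50%, verify it against pilot histology, then hold it fixed.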